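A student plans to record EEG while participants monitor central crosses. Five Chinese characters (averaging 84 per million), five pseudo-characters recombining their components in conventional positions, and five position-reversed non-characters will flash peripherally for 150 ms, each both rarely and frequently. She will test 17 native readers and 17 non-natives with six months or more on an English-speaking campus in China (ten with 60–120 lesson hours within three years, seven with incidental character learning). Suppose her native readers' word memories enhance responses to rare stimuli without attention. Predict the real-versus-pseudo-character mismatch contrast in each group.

Native readers should show a larger mismatch response to real characters than to pseudo-characters, while non-natives should show little or no difference.

Both sets contain the same components in legal positions, and comparing each item with itself when rare and frequent cancels its basic visual response. What distinguishes the real characters is a stored word memory. Could the non-natives have acquired those memories too? Their 60–120 lesson hours would teach roughly a few hundred very common characters, and incidental exposure probably fewer. Characters occurring 84 times per million rank at roughly a thousand or beyond, so an occasional familiar item would barely move the group average. The lexical enhancement should therefore appear as a group-by-character-type interaction.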